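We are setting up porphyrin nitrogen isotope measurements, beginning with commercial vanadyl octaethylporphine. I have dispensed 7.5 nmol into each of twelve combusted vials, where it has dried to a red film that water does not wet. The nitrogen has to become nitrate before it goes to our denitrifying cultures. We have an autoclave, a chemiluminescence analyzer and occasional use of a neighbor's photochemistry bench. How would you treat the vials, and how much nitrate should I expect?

Digest the films directly in 0.05 M potassium persulfate made up in 0.5 M NaOH, and expect close to 30 nmol of nitrate each. A water-repellent film makes ultraviolet pretreatment look essential, but this formulation converts it almost quantitatively. The poor reputation of persulfate alone probably comes from mixtures containing too little base, although that explanation remains unproven.

For 50 mL, dissolve 1.0 g of NaOH and 0.675 g of recrystallized persulfate in water. Pipette about 1 mL onto each film and into blank vials, tighten the caps, and start with a 55-minute autoclave cycle at 120°C. Measure the nitrate, subtract the blank, and divide by 30 nmol. Should that fraction fall well below one, examine the hydroxide concentration before trying to improve solubility.

Borrow the neighbor's bench for a confirmation, since experience with direct digestion is narrow. Irradiate fresh portions in dichloromethane for six hours, then dry and digest them identically. Matching yields and δ15N justify leaving that step out for your standard. Sediment extracts will need their own comparison.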